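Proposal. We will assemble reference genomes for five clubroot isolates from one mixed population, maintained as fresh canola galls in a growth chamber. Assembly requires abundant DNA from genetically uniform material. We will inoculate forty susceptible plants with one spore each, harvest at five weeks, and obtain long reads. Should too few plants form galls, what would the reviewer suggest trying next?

Review. Your design equates one genotype with one individual, which makes every culture depend on a founder that will usually fail. Yet descendants confined where they were produced can be both numerous and nearly identical, so a larger inoculum need not be a more varied one.

Spores inside one root cell appear to be such a group, probably because a single genotype takes over the cell. Repeating your method would again leave most plants uninfected, while adding more loose spores would risk assemblies that merge different genotypes.

I would turn to whole cells, and would even start with them. One intact, washed cell supplies 1,000–9,000 spores, establishes far more reliably, and usually gives a nearly pure isolate. Digest fresh galls, reject cells that leak or show internal boundaries, wash off free spores, and release each cell's contents onto three seedlings. Before paying for long reads, sequence parent and isolates to at least 40× with matching filters that retain mixed calls. Assemble only isolates with about 1% or fewer mixed SNPs, and describe them as nearly pure, since rare genotypes can escape detection.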